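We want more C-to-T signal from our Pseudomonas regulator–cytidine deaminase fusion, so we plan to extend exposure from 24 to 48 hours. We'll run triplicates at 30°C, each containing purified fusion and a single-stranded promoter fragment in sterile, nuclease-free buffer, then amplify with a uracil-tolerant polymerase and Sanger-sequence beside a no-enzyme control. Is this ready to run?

You are relying on changes piling up with time, which can fail when their carriers compete. In growing bacteria, editing by such a fusion can top out after about a day and then recede, probably because mutated cells leave fewer descendants.

That explanation requires reproduction, with edits affecting its rate. Your tubes hold only purified protein and DNA in buffer. Nothing replicates during the incubation, so unedited molecules cannot multiply and displace edited ones, and no repair enzyme is present to remove uracil. Conversion may level off as the enzyme loses activity or substrate runs low, but existing edits will remain.

Go ahead with the 48-hour incubation, and read the triplicates against your no-enzyme control as planned.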